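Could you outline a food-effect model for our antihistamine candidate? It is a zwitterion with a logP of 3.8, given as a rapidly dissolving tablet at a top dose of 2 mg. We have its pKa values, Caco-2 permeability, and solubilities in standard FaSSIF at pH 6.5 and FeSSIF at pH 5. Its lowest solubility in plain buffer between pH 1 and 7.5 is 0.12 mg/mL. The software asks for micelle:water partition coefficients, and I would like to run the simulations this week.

The usual approach is to fit the coefficients to standard FaSSIF and FeSSIF, whose weakness is that they contain no fatty acids. Oleic acid can roughly halve a lipophilic zwitterion's fasted solubility and shift its fed solubility either way with pH. When solubility limits fasted absorption, standard coefficients can therefore inflate fasted exposure and hide part of the food effect. The evidence is narrow, but in that situation you would check by fitting media with and without oleic acid and cholesterol separately.

Your dose removes that concern. Dissolving 2 mg in 250 mL gives 0.008 mg/mL, fifteen times below your lowest buffer solubility. The whole dose dissolves without micelles, so use the data you have.

1. Enter the pKa values and buffer solubilities, and calculate the neutral and ionized aqueous solubilities, S0 and Si, at each medium's final pH.

2. Fit the neutral and ionized coefficients, Kn and Ki, using S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). Here S is measured solubility, W is 55.6 M, and the bile salt concentration B is 0.003 M for FaSSIF and 0.015 M for FeSSIF.

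3. Compare the fitted and measured solubilities, particularly the fasted value.

4. Add permeability, tablet dissolution and your disposition estimates, then simulate 2 mg under fasted and fed physiology.

5. Lower both coefficients fourfold and rerun. The dose should still dissolve completely. If it does not, check your units and aqueous solubility inputs.

6. Report the fed-to-fasted AUC and Cmax ratios, and compare them with clinical data when those arrive.

Expect little food effect from solubilization, although slower gastric emptying may delay and lower the peak.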